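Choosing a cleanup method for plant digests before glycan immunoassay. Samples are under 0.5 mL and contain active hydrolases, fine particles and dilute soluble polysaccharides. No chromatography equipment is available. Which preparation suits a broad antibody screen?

Chill, centrifuge and freeze. This clears particles while keeping the widest range of polysaccharides. Boiling can remove much of the arabinogalactan and rhamnogalacturonan-I signal from un-pretreated grass digests, probably by precipitating protein-linked glycans. Other materials may differ, so compare heated and unheated no-enzyme controls before relying on heat.

1. Chill on ice for 5 minutes.
2. Spin at about 16,000 × g for 10 to 15 minutes at 4 °C and collect the supernatant, leaving a little above the pellet. Repeat if cloudy.
3. Snap-freeze aliquots, store at −80 °C and thaw on ice just before use.
4. Test coating at 1:5, 1:25 and 1:125.

Carry an enzyme-only blank through, since commercial preparations can contain glycans. Cold only slows hydrolases, so coat a known substrate with and without enzyme. If its signal falls, read those epitopes from a heated aliquot, keeping unheated liquid for pectins and arabinogalactans. Heat clarified liquid at about pH 5 in a screw-cap tube at 95 to 100 °C for 10 minutes, then cool and spin. Some enzymes survive boiling, so incubate a heated aliquot overnight with a known substrate and check that its antibody signal holds against a buffer control. If activity persists, treat with proteinase K and heat again.

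If the signal is too weak or salts interfere, a rinsed 3 kDa centrifugal filter concentrates and desalts, although it also retains enzymes. Precipitation with four volumes of ethanol is cheaper, but recovery from dilute samples is uneven. Both can lose small oligosaccharides, which coat plates poorly anyway and are better detected by competitive ELISA.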